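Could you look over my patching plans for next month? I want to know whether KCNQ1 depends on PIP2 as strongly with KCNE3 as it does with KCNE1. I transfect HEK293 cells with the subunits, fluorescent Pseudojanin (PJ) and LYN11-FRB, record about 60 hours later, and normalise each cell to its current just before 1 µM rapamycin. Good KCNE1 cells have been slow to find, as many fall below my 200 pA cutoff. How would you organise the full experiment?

Before anything else, compare current density without rapamycin against cells carrying phosphatase-dead PJ plus anchor. PJ is always active and probably reaches the membrane from the cytosol. With the anchor it can remove nearly all KCNQ1/KCNE1 current before you patch, so your normalisation could make that channel look insensitive. Reports are mixed, and some labs use recruitment successfully with KCNQ channels, so test both of your subunit combinations as follows.

1. Prepare cells with channel only, dead PJ plus anchor, PJ plus anchor, and PJ alone. Add the 5-phosphatase-only and 4-phosphatase-only variants, each with anchor, to separate PIP2 from PI4P effects.
2. Drop the 200 pA cutoff and pick cells by fluorescence. You may be rejecting the very cells with the strongest effect.
3. Record 10–25 cells per group without rapamycin, always two minutes after break-in.
4. Divide end-of-pulse and peak tail currents by capacitance. For every voltage, work out basal inhibition = 1 − (mean test density / mean dead-control density).
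5. Compare the dead control and PJ alone with channel-only cells. Then compare PJ with and without anchor to estimate what the anchor adds.
6. If baselines match, apply rapamycin and judge each after/before ratio against time-matched dead controls. If they are lower, report the loss and say that any rapamycin response concerns only the surviving current.
7. If too little remains for acute depletion, consider a voltage-sensitive phosphatase. Lower or briefer PJ expression might help, but you would have to recheck the baseline.

To tell silent channels from missing ones, measure surface and total channel protein, with an export blocker as a positive control. Don't take comfort from a Tubby reporter sitting at the membrane, because it can stay there while current is already suppressed. Finally, strong basal inhibition would suggest low apparent PIP2 affinity, but these currents measure neither affinity nor lipid levels directly.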